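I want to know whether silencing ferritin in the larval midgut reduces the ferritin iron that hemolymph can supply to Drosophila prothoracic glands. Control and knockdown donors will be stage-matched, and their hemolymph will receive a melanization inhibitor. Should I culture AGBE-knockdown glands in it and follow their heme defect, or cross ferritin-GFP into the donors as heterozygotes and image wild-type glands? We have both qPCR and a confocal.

Best answer. Hemolymph blackening in the dish is the usual fear, but your inhibitor covers that. I'd look harder at the second option's use of a mark on a container to follow its contents. When each container holds a great deal and bears few marks, a useful delivery can fall below detection. A mark on the outside may also stop the container from being recognised.

Your heterozygotes make mixed ferritin cages, probably with only a few GFPs around as many as 4,500 iron atoms. That is roughly a thousandth of the label per iron atom on tagged transferrin. Glands could be equally dark with both donor groups, and you would wrongly decide that the midgut contributes nothing.

Ferritin-GFP can be undetectable in this gland even though it apparently gets iron from ferritin. Neither explanation is proven, but your first option avoids both. Gland-specific AGBE knockdown leaves the cells functionally iron-starved with normal trafficking. Culture brain-ring gland complexes in Schneider's medium with untagged hemolymph, starting at 24–48 hours, and look for red fluorescence and Alas transcript to fall below medium-only controls. Attribute rescue to ferritin only if it requires iron-fed donors, survives donor transferrin-1 knockdown, and isn't reproduced by ferric ammonium citrate. Then compare your two donor groups, with transferrin-1 depleted in both, by Alas qPCR, which resolves partial rescues better than images do.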